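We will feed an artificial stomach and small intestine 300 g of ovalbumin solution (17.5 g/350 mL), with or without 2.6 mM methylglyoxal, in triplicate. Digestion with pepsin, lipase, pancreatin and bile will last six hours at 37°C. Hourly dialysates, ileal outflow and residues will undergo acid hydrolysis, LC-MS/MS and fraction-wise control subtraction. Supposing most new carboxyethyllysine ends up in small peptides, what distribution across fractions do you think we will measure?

Let's start with what acid hydrolysis was designed for: protein that can be separated from small reactants, so that the adducts are fixed before we heat it. Carboxyethyllysine (CEL) survives the acid well, but our dialysates will also contain unreacted methylglyoxal alongside peptides. Could we make CEL during workup? The control lacks methylglyoxal, so subtraction wouldn't remove it.

We feed about 0.8 mmol of methylglyoxal and roughly 7 mmol of lysine residues, and probably only a small share becomes CEL. A little artefact could therefore matter to the absolute yield. However, dialysis dilutes both reactants, and strong acid keeps lysine protonated and poorly reactive. Any extra CEL would also fall mainly in the dialysates, where we already suppose most real CEL goes, so it could exaggerate their lead but is unlikely to change the ranking. We can measure it by spiking control dialysate with methylglyoxal just before workup, and limit it with prompt borohydride reduction.

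Subtraction also assumes that both meals digest alike. Could methylglyoxal block cleavage sites or damage the enzymes? We have roughly 12 mmol of lysine plus arginine, so even complete reaction would modify only about 7% of those sites, and much of the methylglyoxal will dialyse away first. Pepsin and chymotrypsin mainly cut elsewhere, and fresh enzyme keeps arriving. A slowdown large enough to shift the background between fractions is unlikely.

So we should measure most of the new CEL in the dialysates, with a smaller share in the ileal outflow and little in the six-hour residues. If jejunal and ileal dialysates are collected separately, the jejunal share should be larger, with recovery probably peaking around hours two to four. We should compare amounts, multiplying concentration by volume, and call the result dialysable CEL, since hydrolysis erases the distinction between free and peptide-bound forms.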